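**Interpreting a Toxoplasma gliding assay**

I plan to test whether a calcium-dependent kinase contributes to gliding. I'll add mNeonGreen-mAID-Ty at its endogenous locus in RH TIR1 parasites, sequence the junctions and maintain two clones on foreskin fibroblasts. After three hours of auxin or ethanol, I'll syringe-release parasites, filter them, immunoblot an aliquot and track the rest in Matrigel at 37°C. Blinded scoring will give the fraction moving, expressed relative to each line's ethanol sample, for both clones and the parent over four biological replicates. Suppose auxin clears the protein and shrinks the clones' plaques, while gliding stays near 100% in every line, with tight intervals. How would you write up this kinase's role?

A value near 100% tells you that auxin did not change the fraction scored as moving within that line. It does not tell you that the line glides normally. A bulky tag can impair a kinase's localization or activity, and the degron can lower its abundance without auxin. If tagging had already removed its contribution to gliding, both treatments would be equally defective. For illustration, a parent moving at 40% and clones moving at 10% would all normalize to 100%. Both clones share the tag, so their agreement would not exclude this.

The smaller plaques show that the tagged protein retains some function, provided the parent's plaques are unaffected. However, plaques integrate replication, egress and invasion over days, and enough activity for one process need not be enough for gliding. Protein recovery after auxin removal worries me less, since resynthesis should be limited during a short assay. A trace below the blot's detection limit remains possible and belongs in the wording.

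Tracking also registers displacement from any source. Matrigel settling or thermal drift could supply an auxin-insensitive background, but directional drift should be distinguishable from independent corkscrew paths in your existing movies. The parent covers nonspecific auxin effects. Finally, the fraction moving does not measure speed or persistence, so the claim should stay with that endpoint.

Before writing, I would make one change: report the unnormalized moving fractions for the parent and both clones under each treatment. If the ethanol-treated clones match a robustly gliding parent, I would write, with fair confidence, that the kinase supports the lytic cycle, but acute depletion does not detectably reduce the fraction gliding in Matrigel. If the clones already move poorly, its role remains unresolved, because the tag may have masked it. From the normalized values alone, calling the kinase dispensable carries a real risk of being wrong.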